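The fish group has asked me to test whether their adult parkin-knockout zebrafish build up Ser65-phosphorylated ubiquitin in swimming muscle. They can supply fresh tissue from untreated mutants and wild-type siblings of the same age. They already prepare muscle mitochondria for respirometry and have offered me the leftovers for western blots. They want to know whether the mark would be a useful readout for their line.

A quick blot of those leftovers could report no accumulation when the relevant organelles had simply gone into the waste. In flies lacking parkin, crude mitochondrial fractions miss much of this mark, probably because the enlarged, ruptured mitochondria carrying it sediment abnormally. I do not know whether fish muscle behaves that way, so I have to test it.

I will divide each specimen in two. One piece goes directly into cold RIPA with protease and phosphatase inhibitors, to be homogenised and extracted before clearing. Its pS65-Ub signal per total protein is my primary measurement. The other piece goes through their isolation, with inhibitors added and every pellet and supernatant retained. For both genotypes, I will blot matched proportions of those fractions alongside the total extract, using USP2 digestion to verify the signal.

Their preparations are usable only if they preserve whatever genotype difference the total extract shows. ATP5A recovery cannot settle this, because damaged mitochondria may have lost it. If all lanes are blank, I will report the mark as undetected and try immunostaining sections.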